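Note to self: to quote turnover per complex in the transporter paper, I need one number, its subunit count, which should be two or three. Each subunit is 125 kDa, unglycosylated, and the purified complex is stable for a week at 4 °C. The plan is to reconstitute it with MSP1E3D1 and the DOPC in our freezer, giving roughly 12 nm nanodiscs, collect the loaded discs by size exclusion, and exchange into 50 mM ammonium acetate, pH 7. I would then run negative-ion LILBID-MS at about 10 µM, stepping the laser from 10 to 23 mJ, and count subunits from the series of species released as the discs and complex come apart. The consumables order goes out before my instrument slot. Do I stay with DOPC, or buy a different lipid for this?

The lipid has to keep your complex assembled until the laser fires, then come away well enough for you to count subunits. During reconstitution and size exclusion, the protein sits in a DOPC bilayer that stays fluid even at 4 °C and has a reasonable thickness for most transporters. It might need a particular lipid for activity, but a week of stability after purification gives no hint of a fragile assembly. Space in a 12 nm disc depends on the membrane footprint, which mass alone does not give, and changing lipid would hardly enlarge it.

In the instrument, the infrared pulse is absorbed by water, and the exploding droplet releases the disc with few charges. DOPC is zwitterionic, which might argue for an anionic lipid in negative mode. But the transporter and scaffold carry their own acidic groups, so detection does not depend on the lipid supplying charge.

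As the pulse energy rises, the disc sheds lipids, scaffolds and subunits, and some lipid will probably stay attached. That could obscure the count for a small protein. Here, each DOPC adds about 0.79 kDa against a subunit spacing of 125 kDa, so even a few dozen leave the steps distinguishable. A lighter lipid such as DMPC would reduce that adduct mass by only about 14%, while bringing a thinner bilayer and a phase transition near room temperature.

The scaffolds, typically about 30 to 33 kDa each, are the other source of ambiguity. A dimer with both would weigh about 315 kDa, and roughly 75 retained lipids would bring it to the 375 kDa of a bare trimer. A single gentle spectrum could therefore mislead. Your energy series addresses this, because a lipid-laden dimer should drift down in mass as it is stripped, whereas a trimer should approach 375 kDa and break into 250 and 125 kDa products. Another lipid would need the same interpretation, and without glycans the protein masses are well defined.

Stay with the DOPC and run the series as planned. I am fairly confident that it will distinguish two subunits from three.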